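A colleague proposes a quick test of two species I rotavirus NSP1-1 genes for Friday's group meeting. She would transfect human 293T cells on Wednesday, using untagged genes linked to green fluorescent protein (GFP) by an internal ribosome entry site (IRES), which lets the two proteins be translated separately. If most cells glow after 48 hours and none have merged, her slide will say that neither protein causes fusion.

That slide would overstate the result. Two species I NSP1-1 proteins give exactly this appearance in 293T cells, yet fuse them weakly at 18 hours when expressed alone. It is unclear whether the reporter or the delay hides their activity.

She should transfect each IRES plasmid beside the untagged gene alone, matching backbone and DNA amount, and examine separate wells at 18 and 48 hours. Controls are empty vector, GFP alone and a known fusion protein, which must fuse. She should report activity if either version produces multinucleate cells.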